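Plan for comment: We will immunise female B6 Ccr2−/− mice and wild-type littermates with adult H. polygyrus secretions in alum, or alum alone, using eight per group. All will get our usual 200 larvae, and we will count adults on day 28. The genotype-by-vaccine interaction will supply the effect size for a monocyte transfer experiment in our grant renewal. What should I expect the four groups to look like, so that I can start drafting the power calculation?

Pilot for survival first, and plan the renewal around vaccinated knockouts versus vaccinated wild types. You should expect only three groups on day 28. At this dose, alum-only knockouts die or need culling with intestinal bleeding on days 7–9. Vaccinated knockouts survive and clear their luminal worms, as vaccinated wild types do, while alum-only wild types stay infected. With no knockout baseline, you will have no interaction to put into the power calculation.

I would revise the plan as follows.

1. Give the intended dose to a few vaccinated and alum-only knockouts, alongside co-housed wild-type littermates. Follow them to day 14 under agreed humane endpoints, checking most often on days 6–10.
2. Note who becomes ill. Bleeding confined to infected knockouts marks the groups you stand to lose. Sick wild types point to the dose or the colony.
3. If only the alum-only knockouts are vulnerable, make the two vaccinated groups your primary contrast, and keep alum-only wild types to confirm the challenge. Examine the gut wall too, since live worms can remain there when the lumen is empty.
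4. If the renewal needs unvaccinated knockouts, first try collecting them and their comparators on days 5–6. That measures larval establishment and cannot show expulsion. For a late count, pilot a lower dose in every group to learn whether it prevents the deaths.
5. Present survival next to each worm count, because an occasional survivor may give a biased baseline.

Switching to clodronate would not secure even the vaccinated comparison. About two-thirds of vaccinated, challenged mice can die with haemorrhage on it, possibly from phagocyte loss or from drug toxicity. It would need its own pilot, including uninfected treated mice, in which illness would implicate the treatment.

Hold the transfer aim until the vaccinated comparison shows whether there is any defect to rescue.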